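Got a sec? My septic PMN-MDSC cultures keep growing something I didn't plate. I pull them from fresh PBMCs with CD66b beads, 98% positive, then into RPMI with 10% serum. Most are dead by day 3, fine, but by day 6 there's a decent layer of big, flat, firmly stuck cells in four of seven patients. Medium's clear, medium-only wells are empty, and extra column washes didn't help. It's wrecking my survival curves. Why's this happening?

My best bet is monocytes that came through the selection and are maturing into macrophages. In sepsis, some monocytes resembling M-MDSCs can carry low levels of CD66b, so they would bind the beads, count towards your 98% and resist extra washing. They then survive and spread as the neutrophils die, which can look like growth. Ordinary monocytes in the other 2%, or stuck to granulocytes, could contribute too. Less likely are long-lived cells derived from immature granulocytes, or the giant phagocytes that can develop in neutrophil cultures. Nothing here suggests infection.

The quickest check is to stain each fresh isolate for CD66b, CD14, CD15 and CD33, with Fc block, a viability dye and a singlet gate. Plot CD66b against CD14. Monocytes should be CD66b-low, CD14+ and CD33-bright with lower side scatter, while granulocytes are CD66b-high with little CD14. CD15 can separate them poorly in sepsis, so use it only as support. HLA-DR won't separate them reliably because septic monocytes lose it. On a cytospin, look for folded or kidney-shaped nuclei and grey-blue cytoplasm. If you have old slides or flow files, compare the four affected patients with the other three today, looking for a dim population inside your CD66b+ gate.

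To fix it, deplete with CD14 beads before CD66b selection, checking composition and your losses because activated granulocytes can express some CD14. Split one patient's sample and culture it with and without depletion. If the layer disappears, you have both your explanation and your method. If it persists, sort CD66b-high, CD14-negative singlets, separating CD10-positive from CD10-negative cells to see whether the immature granulocytes are responsible. An hour or two of plastic adherence is a cheaper option, but it is incomplete and also loses activated neutrophils.

For the curves, concentrate on 0, 6, 24, 48 and 72 hours, and count CD66b-high, CD14-negative cells negative for annexin V and viability dye using counting beads. Whole-well ATP or metabolic assays will count the macrophages too. Treat the existing curves cautiously even at early times, because monocytes both release survival factors and eat dying neutrophils. If these preps also went into suppression assays, recheck those after depletion, since some activity could be monocytic.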